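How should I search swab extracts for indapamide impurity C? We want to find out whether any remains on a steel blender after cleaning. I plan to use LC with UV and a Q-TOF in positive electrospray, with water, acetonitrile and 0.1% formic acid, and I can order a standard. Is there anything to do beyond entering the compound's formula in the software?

Yes, add m/z 147.0917 by hand. The software will calculate 149.1073 for [M+H]⁺, but impurity C can produce that only weakly while appearing chiefly at the lower mass. A dirty surface could then look clean.

Order the standard, make it up fresh, and acquire a full scan at low collision energy. View each mass in its own ±0.003 Da window against the UV trace. Pick 149.1073 if the lower ion is missing or doesn't line up with the main UV peak. If you see nothing but 147.0917, use it once you've verified the material by NMR or with another lot. If both line up, try 147.0917 first, spike some blank swab extract, and keep the ion with consistently better signal-to-noise. Before calculating residues, make sure their ratio is steady across levels and through the sequence.

The aminoindole degradant, 2-methylindol-1-amine, gives 147.0917 too, so confirm that it separates if you can get some. Then review both traces for every swab, and count only peaks at your standard's retention time as impurity C.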